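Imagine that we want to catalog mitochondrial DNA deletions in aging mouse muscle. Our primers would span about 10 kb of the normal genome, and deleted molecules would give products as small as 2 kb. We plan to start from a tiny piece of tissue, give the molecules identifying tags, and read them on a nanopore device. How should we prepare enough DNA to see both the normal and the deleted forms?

First, divide a tagged mixture of known long and short mitochondrial templates between two PCR schedules. Give half one 40-cycle run, and give half four ten-cycle rounds with bead cleanups and fresh mix between them. Use long extensions in both, then compare yields and bands.

Why not just separate the sizes? That wastes scarce DNA, and for HIV-1 proviruses the four rounds already give sufficient yield with 10 kb products intact. For mitochondria, let your comparison decide. Take the simplest schedule that delivers enough DNA with long products, and if neither does, try limiting dilution first.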